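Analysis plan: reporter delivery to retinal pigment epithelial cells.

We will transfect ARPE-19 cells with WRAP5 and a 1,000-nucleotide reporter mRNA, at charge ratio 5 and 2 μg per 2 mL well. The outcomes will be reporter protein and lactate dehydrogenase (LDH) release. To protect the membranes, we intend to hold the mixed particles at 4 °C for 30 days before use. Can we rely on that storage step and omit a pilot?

No. The benefit is known for HeLa cells and is not established in other lines. In HeLa, this dose causes about 20% LDH release or more when fresh, and very little after 30 or 90 days of storage, with expression retained. Even there, fresh 1 μg is the first choice, since it is nontoxic and storage is not proven superior.

A pilot will therefore precede the study. We will store two batches at 10 μg/mL mRNA, reserving the same mRNA at −80 °C and peptide at 4 °C. On day 30, each batch will share a plate and blot with fresh 2 μg, fresh 1 μg and untreated cells. Wells lysed with 0.1% Triton will define full release.

Toxicity will be calculated as 100 × (treated − untreated) ÷ (lysed − untreated), and values below 20% will pass. If fresh 2 μg passes, storage will be dropped. Otherwise, stored particles will be adopted only if both batches pass and yield more reporter than fresh 1 μg. Failing that, the study will use fresh 1 μg, reduced further if its own LDH reading requires it.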